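When is an untreated control already treated?

Legumes are often raised with a little nitrate, since it still allows root nodules to form. Yet that dose already lowers transcripts for the nodules' oxygen carrier. Measured against such plants, the repression caused by more nitrate looks smaller than it is.

A nitric oxide donor depolarizes isolated snail neurons, but can do almost nothing in intact ganglia. The tissue makes its own nitric oxide, probably enough to saturate the response. In both cases, the baseline contains the input under test.

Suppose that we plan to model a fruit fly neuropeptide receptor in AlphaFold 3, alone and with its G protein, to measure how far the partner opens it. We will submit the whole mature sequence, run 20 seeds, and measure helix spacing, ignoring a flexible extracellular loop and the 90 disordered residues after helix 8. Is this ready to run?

The partner-free run includes material that could do a partner's job, and a baseline that supplies its own stimulus shrinks any comparison. Here the tail could fill the G protein cavity, much as the ganglion provides its own messenger. The lone receptor would probably look too open, and the G protein too unimportant. Evidence comes from one receptor, so for the fly protein this is a suspicion to test.

AlphaFold 3 can insert even a low-confidence tail into that cavity. Ignoring those residues afterward cannot move helices already built around them, so amend the plan:

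1. View full-length models with the tail visible, and count insertions.
2. Cut the input just after helix 8 and predict again, with and without G protein, using 20 seeds of five models.
3. Confirm that helix 8 folds and that a nearby cut agrees.
4. Compare the two partner-free ensembles. Opening that disappears implicates the tail.
5. Measure the G protein's effect against the truncated baseline.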